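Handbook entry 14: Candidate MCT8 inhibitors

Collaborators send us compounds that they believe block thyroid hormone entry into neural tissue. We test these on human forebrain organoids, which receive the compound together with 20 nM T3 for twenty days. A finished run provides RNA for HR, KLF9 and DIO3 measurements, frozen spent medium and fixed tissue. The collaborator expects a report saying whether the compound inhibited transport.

1. Never require a fall in target transcripts. Chronic silychristin, an MCT8 blocker, can lift them above T3 alone, as can the deiodinase inhibitor iopanoic acid.
2. Include vehicle, T3 alone, organoid-free T3, and T3 with either 100 µM silychristin or 30 µM iopanoic acid. Start inhibitors 24 hours early so that they precede the hormone.
3. Sample medium 72 hours after the final complete change, because hormone loss depends on time.
4. Base the verdict on depletion, 1 − (T3 with organoids / T3 without), which reflects hormone handling directly. Expect reference inhibitors roughly to halve it, and reject runs without a clear reduction.
5. Check size and apoptosis, because dying tissue also consumes less T3.
6. Measure 3,3′-T2 and 3′-T1 by LC-MS/MS to help separate mechanisms. When depletion falls, an unchanged T2 / (T2 + T1) suggests transport inhibition, whereas a much higher value suggests deiodinase inhibition.
7. Set cutoffs from pilot batches of each line, because values vary and these expectations rest on limited, high-dose evidence.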